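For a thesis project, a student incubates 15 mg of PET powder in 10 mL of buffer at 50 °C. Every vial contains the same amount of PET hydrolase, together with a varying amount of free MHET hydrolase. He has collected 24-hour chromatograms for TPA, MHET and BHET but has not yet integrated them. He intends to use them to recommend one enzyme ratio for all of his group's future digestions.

**1. Which quantity tells him whether more plastic was broken down?**

He needs conversion, which is 192.2 g/mol × moles of (TPA + MHET + BHET) ÷ 0.015 g. Dividing by the no-helper conversion at the same time reveals net interference whenever the result is below one. TPA's share of the products measures only purity, which can climb while conversion drops.

**2. If even his lowest dose reduces conversion, should he abandon the helper or try less?**

Neither conclusion follows from one sampling time. The helper can interfere from the outset, even in small amounts, but clearing MHET helps only when enough would have built up to inhibit. A curve that slopes downward at 24 hours can develop an intermediate peak near 48 hours.

**3. What would support a recommendation?**

He should compare 0, 1:6, 1:3, 1:2 and 1:1 molar ratios of helper to hydrolase after 12, 24, 36 and 48 hours, going longer if the gaps are still closing. Each recommendation must specify its harvest time and solids loading. Not every laboratory finds this pattern, so he should confirm it with a second series.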